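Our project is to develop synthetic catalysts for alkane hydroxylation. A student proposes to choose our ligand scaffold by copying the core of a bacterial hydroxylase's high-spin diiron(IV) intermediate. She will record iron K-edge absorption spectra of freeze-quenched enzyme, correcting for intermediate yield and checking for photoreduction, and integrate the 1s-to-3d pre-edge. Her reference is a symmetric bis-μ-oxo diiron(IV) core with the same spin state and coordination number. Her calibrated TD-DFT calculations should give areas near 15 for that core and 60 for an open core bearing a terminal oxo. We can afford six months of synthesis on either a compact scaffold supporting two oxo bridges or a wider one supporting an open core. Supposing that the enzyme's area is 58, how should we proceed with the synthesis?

An area of 58 sits temptingly close to 60, so let's see what else could produce it. An error in intermediate yield would scale the result, but she corrects for that, and a nearly fourfold discrepancy is a lot to explain. Photoreduction is being checked and would more likely weaken the feature. Spin state and coordination number are matched, and the calculations are calibrated. I would accept that the enzyme does not contain her reference core.

What does the area physically measure, though? The 1s-to-3d transition is weak until a loss of inversion symmetry mixes in iron 4p character. A terminal oxo does this well because it makes one short, strongly covalent bond. The intensity thus reports how lopsided each iron's surroundings are, and only indirectly whether that oxygen also touches the other iron.

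That matters because her reference is both closed and symmetric, and the comparison changes the two together. Imagine a closed diamond in which each iron holds one bridging oxygen tightly and the other loosely. Each short bond acquires some terminal character while both bridges survive. High-spin iron(IV) has unevenly occupied antibonding orbitals, and a protein supplies unequal ligands and hydrogen bonds, so such a distortion is plausible. I cannot say that it would reach 58, but I am fairly sure it would raise the area well above 15, and neither calculation excludes it.

Our scaffold mainly fixes the distance between the irons, which is exactly what this leaves unsettled. From general structural chemistry, I would expect roughly 2.7 to 2.9 ångströms for a diamond and around 3.3 or more for an open core. We could spend six months building the wrong spacing.

So we should hold the scaffold decision for a few weeks while she calculates closed cores with progressively unequal bridges, using the same calibration. If energetically reasonable ones all fall well short of 58, we build the wide scaffold. If any approach it, the area cannot choose for us, and we let an iron-to-iron distance from EXAFS on her freeze-quenched material decide.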